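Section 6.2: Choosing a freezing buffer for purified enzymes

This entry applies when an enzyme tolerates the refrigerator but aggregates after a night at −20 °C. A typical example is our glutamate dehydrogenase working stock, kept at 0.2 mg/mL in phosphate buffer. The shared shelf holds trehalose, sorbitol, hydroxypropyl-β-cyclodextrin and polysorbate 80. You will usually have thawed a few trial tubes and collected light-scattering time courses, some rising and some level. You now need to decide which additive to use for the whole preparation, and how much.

Base the decision on the fraction of enzyme that sediments after thawing. A level time course cannot establish even partial rescue, because aggregates formed before the recording may simply have stopped enlarging.

1. **Freeze a wide dose series.** Take the sugar, polyol and cyclodextrin from well below 1 mM to tens or hundreds of millimolar, since protection may require far more than a level trace does. Test polysorbate only around 0.2–0.8 mM. Keep the low doses, which benefit some proteins, and include additive-free and never-frozen controls.

2. **Measure the loss and choose the dose.** This step matters most. Centrifuge all tubes alike and calculate 1 − A/A₀, where A is the supernatant's protein absorbance and A₀ is that of the never-frozen control. Adopt a dose at which loss reaches zero, even if scattering favors another additive. Record the spin conditions, because a benchtop unit may leave material that an ultracentrifuge removes.

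3. **Fit the kinetics as a growth screen.** Use v/v₀ = 1/[1 + (L/L₅₀)^h], where v is the initial rate, v₀ the additive-free rate, L the dose and h the steepness. Never enter the half-effect dose, L₅₀, as a storage concentration. Be especially wary of values below 1 mM, which can coexist with nearly complete precipitation.

4. **Examine radii from the first reading onward.** Micron-sized particles that stay the same size are existing aggregates. Number weighting can hide them because small particles are so much more numerous.

5. **Characterize the supernatant.** Sedimentation velocity distinguishes the native oligomer from other small associates. Circular dichroism reports on secondary structure, and a missing calorimetric melting transition indicates lost folded protein. Assay activity separately.

Repeat this procedure for each enzyme, buffer and stress. The evidence behind the dose ranges is narrow, unprotected losses vary widely, and concentrated cyclodextrin can itself destabilize a protein.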